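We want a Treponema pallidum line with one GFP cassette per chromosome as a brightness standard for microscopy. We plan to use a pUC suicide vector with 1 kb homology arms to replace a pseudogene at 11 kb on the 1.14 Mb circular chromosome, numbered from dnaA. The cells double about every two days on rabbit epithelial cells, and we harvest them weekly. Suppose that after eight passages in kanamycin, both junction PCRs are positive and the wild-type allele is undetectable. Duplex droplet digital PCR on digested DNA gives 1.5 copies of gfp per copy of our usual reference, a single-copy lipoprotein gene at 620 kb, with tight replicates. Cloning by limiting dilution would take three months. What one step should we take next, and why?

Both junctions are present and the wild-type allele is undetectable, which fits a completed replacement. A simple single crossover should retain the original allele, and a substantial untransformed population should reveal it too. Untransformed cells would also lower the ratio, whereas the puzzle is an excess.

Kanamycin can favour extra copies of a resistance cassette, so a mixture of single and duplicated insertions is possible. Leftover suicide plasmid is much less plausible after eight passages, since it cannot replicate. Rabbit DNA adds bulk but should supply neither target. Digestion separates tandem copies so that they are counted individually, and a cut within the reference amplicon would be expected to cause a more drastic failure. Tight replicates argue against counting noise, though not against systematic bias.

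The reference gene also carries a position. On a 1.14 Mb circle numbered from dnaA, the terminus should lie near 570 kb. The cassette at 11 kb is therefore copied almost first, and the reference at 620 kb almost last. Any cell partway through replication contains two cassettes and one reference, even with a perfect single insertion.

The two-day doubling time tempts me to dismiss this, but what matters is the fraction of the cycle spent replicating. A ratio of 1.5 needs replication to occupy about 0.6 of a doubling, or roughly 28 hours. That implies slow forks, but I have no reason to assume this organism has fast ones, and weekly harvesting does not guarantee resting cells. Three months of cloning would leave such a ratio unchanged.

I would next repeat the duplex droplet PCR on the same digested DNA, using a single-copy reference a few kilobases from the insertion and outside the homology arms. A ratio near 1.0 would support one cassette per chromosome, while a persistent 1.5 would indicate real extra copies. I expect about 1.0 and am fairly confident, though the replication explanation remains an inference until that result is in.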